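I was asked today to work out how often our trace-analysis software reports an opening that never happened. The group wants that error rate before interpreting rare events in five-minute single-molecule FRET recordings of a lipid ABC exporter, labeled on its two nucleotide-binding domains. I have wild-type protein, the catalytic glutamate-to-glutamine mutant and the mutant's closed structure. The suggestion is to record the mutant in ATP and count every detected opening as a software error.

Before counting any errors, I must measure closed occupancy and dwell time for both the mutant and vanadate-trapped wild type. The structure tells me which state is common, but nothing about its duration. Some such mutants hold for tens of minutes, while others reverse closure in half a minute, no better than wild type. In that case I would blame the software for several real openings per trace. I cannot simply trust vanadate either, since some transporters remain mostly open in it.

1. My job needs persistence, so a tall high-FRET peak will not be enough.

2. I will prepare mutant, untrapped wild type, and wild type with 1 mM orthovanadate, each with 5 mM Mg-ATP and saturating substrate. Vanadate goes with active enzyme because it traps ADP after hydrolysis.

3. I will preincubate for 10 to 20 minutes. That timing is untested, so I will check fresh fields until the closed fraction stops rising. The ligands stay in during imaging.

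4. My traces must outlast the untrapped dwell, or everything will look locked. Dim illumination with 300 ms frames may give around 100 seconds, so five minutes needs still less exposure. Brief openings may then escape me. These settings come from MRP1, with one active ATPase site, and may need adjusting.

5. I will report molecules that never close and leave them out of the kinetics. They could be a sizable minority.

6. I will inspect both channels by eye, separating reversible, anticorrelated changes from irreversible losses. The losses give k_bleach, and then 1/τ_closed = 1/τ_observed − k_bleach.

I will accept a trap only if it clearly outlasts untrapped wild type. Even at 430 seconds, half the molecules truly open within five minutes, so my count remains an upper bound on software errors. If neither trap holds, I will estimate bleaching from closed segments, censored at opening, and test the software on simulated closed traces with matching noise.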